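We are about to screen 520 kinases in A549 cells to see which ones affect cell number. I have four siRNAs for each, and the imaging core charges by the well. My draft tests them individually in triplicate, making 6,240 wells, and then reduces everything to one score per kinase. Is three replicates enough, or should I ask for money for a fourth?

Most error in siRNA data belongs to the sequence itself. A reagent usually agrees with its own repeat far better than with another siRNA against the same gene, so extra replicates mostly remeasure its bias.

Instead, make one equal-parts pool per kinase, at 20 nM altogether, and transfect it on two independent occasions. Those 1,040 wells should give a ranking comparable to the mean of the singles.

Transform counts to log2(count + 1). Within each plate, subtract the library wells' median and divide by 1.4826 times their median absolute deviation, assuming most knockdowns do little. Rank on the mean of both runs.

Put the leftover money into additional sequences for the strongest kinases, tested individually. Even a pool that repeats perfectly can be acting off target.

The case for pools rests on limited evidence, and some groups favor singles. Test a subset in both layouts with matched replication, correlate each with averaged siRNAs from a second vendor, and bootstrap over genes. Stay with pools unless singles come out clearly ahead.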